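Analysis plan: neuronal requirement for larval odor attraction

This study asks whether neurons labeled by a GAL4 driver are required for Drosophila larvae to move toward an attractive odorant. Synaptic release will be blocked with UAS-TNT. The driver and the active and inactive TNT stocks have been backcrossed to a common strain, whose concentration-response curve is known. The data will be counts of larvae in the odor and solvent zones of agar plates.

Each TNT stock will be tested with and without the driver. Inactive TNT is insufficient as the sole control, because the active strain may depress attraction by itself, even after backcrossing and at concentrations that saturate the wild-type response. Support for this is limited to one odorant and assay, so a pilot will assess our stocks.

The pilot will include only the three control genotypes. We will lock in the lowest concentration giving robust, similar attraction in all three, particularly driverless active TNT.

The main experiment will run all four genotypes concurrently, each on about 20 plates of 50 larvae. The outcome per plate is (odor count − solvent count)/(odor count + solvent count). A two-way ANOVA will cross driver presence with TNT form, and the interaction contrast, with its confidence interval, will estimate the specific effect.

We will declare a requirement, at this concentration only, if post-hoc tests show less attraction in silenced larvae than in both driver/inactive and driverless active larvae. Passing just one comparison will not count. An unrelated driver with active TNT will check specificity.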